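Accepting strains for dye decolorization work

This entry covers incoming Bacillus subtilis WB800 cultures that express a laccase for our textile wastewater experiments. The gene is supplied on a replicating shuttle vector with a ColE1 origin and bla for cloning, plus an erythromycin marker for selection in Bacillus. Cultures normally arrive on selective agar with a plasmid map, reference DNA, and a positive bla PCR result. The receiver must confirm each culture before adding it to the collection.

1. Disregard the bla result. WB800 carries a chromosomal pBR322 derivative containing bla, the ColE1 origin, much of tetA, and cat. Our vector can recombine there, so even erythromycin resistance does not establish free plasmid.
2. Purify several colonies and include plain WB800 in each assay to reveal what the host contributes.
3. Screen a vector-laccase junction by PCR to eliminate clones lacking the cassette. Integrants can still pass.
4. Weaken the cell wall with lysozyme (1 mg/mL, 37 °C, 30 minutes), then miniprep.
5. Compare uncut and digested preparations with the reference DNA. Accept only clones showing free plasmid and all mapped fragments, with both absent from plain WB800. This step decides acceptance because it examines the plasmid itself.
6. If bands are too faint, transform E. coli and digest several rescued plasmids. Mark this evidence as weaker, because occasional excised circles also transform.
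7. Bank accepted clones and retest after production runs. Weak decolorization alone does not demonstrate integration.
8. Rebuild rejected strains in KO7, which has no vector remnants to recombine with.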